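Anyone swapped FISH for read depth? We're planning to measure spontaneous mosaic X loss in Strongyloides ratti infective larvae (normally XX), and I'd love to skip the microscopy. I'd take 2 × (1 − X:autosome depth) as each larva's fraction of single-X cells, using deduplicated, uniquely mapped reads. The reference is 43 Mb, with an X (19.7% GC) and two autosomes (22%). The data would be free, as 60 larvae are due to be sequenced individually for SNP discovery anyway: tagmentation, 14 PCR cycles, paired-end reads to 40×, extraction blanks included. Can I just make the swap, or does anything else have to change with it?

At 40× across 43 Mb, each larva supplies millions of fragments, so counting noise in a chromosome-wide ratio will be tiny. Systematic error matters more because your formula doubles it: a 3% shortfall in X coverage reads as 6% of cells having lost an X. Unique mapping and blanks deal with much of the concern about repeats and contamination, provided you average over mappable positions. But the formula also requires X and autosomal DNA to become reads with equal efficiency.

The gap between 19.7% and 22% GC looks small, but in such AT-rich DNA, recovery after tagmentation and 14 PCR cycles can fall steeply as GC declines. The X probably has more sequence in the poorly recovered range, so a wholly XX larva could look mosaic, though some labs see this kind of X shortfall and others don't. Deduplication removes extra copies without restoring fragments that were never recovered. SNP discovery can tolerate that unevenness, whereas here it mimics your signal.

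Nor will the 60 libraries necessarily share one bias. Single larvae yield small, variable amounts of DNA, which changes the ratio of enzyme to template, the fragment sizes and the amplification. Subtracting a common baseline could therefore leave differences that look like individual variation in X loss, while erasing any real loss the larvae share. Fortunately, the causes are separable: true loss lowers X depth relative to autosomal sequence of the same composition, and the chromosomes should overlap widely in local GC content.

Keep the sequencing as planned, but change the calculation to compare X and autosomal depth in short, mappable, GC-matched windows, separately within each larva. Test that correction on held-out autosomal windows chosen to mimic the X's GC distribution, which should return zero loss. If they scatter around zero by much less than the mosaic fraction you care about, skip the microscopy and treat that scatter as a lower bound on your error. If they show apparent losses as large as those you hope to measure, keep FISH.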